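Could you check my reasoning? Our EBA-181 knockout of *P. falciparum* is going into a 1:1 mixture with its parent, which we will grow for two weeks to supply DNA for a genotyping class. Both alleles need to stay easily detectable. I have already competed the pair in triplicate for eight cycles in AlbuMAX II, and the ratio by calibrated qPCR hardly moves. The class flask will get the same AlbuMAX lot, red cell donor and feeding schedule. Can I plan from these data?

Yes. An invasion-ligand knockout can keep pace in AlbuMAX yet lose quickly in human serum, so a general fitness claim needs parallel competitions with lines adapted to each. Your class flask, however, will grow in the very medium you tested, so no change of supplement comes into it.

Go ahead with the ordinary fit. For each well, regress ln[p/(1−p)] on cycle number, where p is the knockout fraction, and take s as minus the slope. After two weeks, or seven cycles, expect a knockout fraction near 1/[1 + exp(7s)].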